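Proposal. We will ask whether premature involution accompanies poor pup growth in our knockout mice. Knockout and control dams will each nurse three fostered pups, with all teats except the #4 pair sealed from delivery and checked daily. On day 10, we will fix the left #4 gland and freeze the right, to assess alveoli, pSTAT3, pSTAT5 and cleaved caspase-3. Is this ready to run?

Review. At first sight, this judges a shared output from just one of its sources. That misleads when an unexamined source can fail and pull the total down. In a freely suckled mouse, for example, thoracic #3 glands can involute early while #4 markers stay normal, so both positions are needed before involution can be dismissed.

Here, however, no unexamined pair feeds the pups. With the other teats sealed, all their milk comes from the pair being collected. The sealed glands will regress in both genotypes, and their condition cannot reveal a hidden loss of supply.

Run it as written. Collect the #4 pair, compare genotypes with the dam as the replicate, and diagnose involution if alveolar loss comes with more pSTAT3, more cell death and less pSTAT5.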